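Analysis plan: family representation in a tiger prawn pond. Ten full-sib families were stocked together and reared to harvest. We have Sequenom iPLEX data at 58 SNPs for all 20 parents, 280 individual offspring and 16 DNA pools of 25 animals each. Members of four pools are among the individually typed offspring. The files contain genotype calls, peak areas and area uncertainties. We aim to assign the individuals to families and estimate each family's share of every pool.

A quick estimate from raw area ratios could credit families with alleles that a pool does not contain. Absent alleles often receive a little area, probably baseline noise, which scatters homozygotes toward heterozygotes. Steps 1 and 5 are our main protections.

1. For every individual and pool, we will subtract uncertainty first: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can markedly tighten homozygotes while barely shifting heterozygotes.

2. Assays with x + y below about 3 will be missing. We will tune this cutoff on uncalled assays, retaining those with adequate signal, and zero any remaining negatives.

3. We will compute p = atan2(y, x)/(π/2) in radians, then each SNP's genotype means and standard deviations from all called individuals. Because subtraction has no demonstrated effect on final accuracy, we will at least confirm tightening by plotting sqrt(x² + y²) against p with and without it.

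4. Each individual's genotype probabilities for parentage will be the three normal densities at its p, divided by their sum.

5. Pool frequencies will be interpolated linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), and clamped outside. All three anchors matter: a BB mean can lie near 0.75, and correcting heterozygote imbalance alone would then make a pure BB pool look mixed.

6. We will fit pool frequencies to each family's parental mean frequencies by nonnegative least squares, rescaling contributions to total one. Each SNP's weight will be the squared Welch t-statistic between the clusters bracketing the pool's p, since better separation predicts smaller errors.

7. We will compare the four reference pools with their members, especially at rare alleles, whose weak peaks subtraction could erase. With this few SNPs, shares will be reported as rough.

8. We will repeat parentage with a 1% genotype error rate and report changed assignments, because tight clusters let one conflicting SNP overturn a family. Neither model is established as better, but we will allow for error if heterozygotes sometimes lose a peak.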